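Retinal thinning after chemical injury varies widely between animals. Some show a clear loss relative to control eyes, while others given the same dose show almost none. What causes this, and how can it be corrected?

The likeliest cause is variation in the dose that actually reaches the retina. Assuming intravitreal delivery, I would check these in order:

1. Reflux or incomplete delivery can lose much of a small injection. Use a fine needle, clear any air, inject about 1 µl in mice or 2 to 3 µl in rats slowly, and wait 30 seconds before withdrawing.
2. The dose may sit on the steep part of the response curve, where small errors have large effects. Pilot three doses and choose the lowest giving consistent damage.
3. Sampling can miss patchy lesions. Use OCT volumes or sections through the optic nerve head, and measure the targeted layer at fixed positions, masked to treatment.
4. The solution may have degraded or precipitated. Use fresh preparations or single-use aliquots, and check pH.
5. Susceptibility varies, so match strain, age and sex, and standardise anaesthesia.

To separate these quickly, plot thinning by operator, session and solution batch, then inject a few eyes with fluorescein added. If leaky injections give the weak lesions, delivery is your problem. Set exclusion criteria at injection, before seeing outcomes.

If you use sodium nitroprusside with the opposite eye as control, check that eye too. In ground squirrels, damaging doses can injure both retinas, masking the loss. This is less certain in other species, so compare each eye with its own baseline and with animals given only vehicle.

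For systemic agents such as sodium iodate, intravenous dosing avoids misplaced intraperitoneal injections. If variation persists, confirm injury by OCT and randomise by severity before any later treatment.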